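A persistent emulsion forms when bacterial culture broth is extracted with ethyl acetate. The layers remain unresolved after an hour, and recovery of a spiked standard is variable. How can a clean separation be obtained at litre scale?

Centrifuge the broth before adding solvent, because cells, protein and other biological surfactants are the likeliest stabilisers. Spin at 5,000 to 8,000 × g for 20 minutes, then dissolve 100 to 200 g of sodium chloride per litre of supernatant. Extract three times with a third to a half volume of ethyl acetate, inverting gently and venting. If you acidify, do so before spinning, since precipitated protein feeds emulsions. Extract the pellet separately with acetone or methanol in case it holds product.

To rescue the existing emulsion, add salt and centrifuge at about 3,000 × g for 10 minutes in sealed, solvent-compatible bottles, using a centrifuge approved for flammables. Alternatively, filter through a Celite pad and rinse it with ethyl acetate. Keep the interface material, because trapped solvent probably explains your variable recovery.

If clarified broth still emulsifies, suspect antifoam, medium oils or a biosurfactant. Reduce the additives, or switch to resin, which is often easier at several litres. Stir with washed XAD-16 or HP-20 at 20 to 50 g/L for a few hours or overnight, rinse with water, and elute with methanol or acetone.

Compare both methods on spiked 50 mL portions in triplicate before scaling up. If recovery still varies with clean layers, check stability and pH, keeping acids about two units below their pKa and bases two above.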